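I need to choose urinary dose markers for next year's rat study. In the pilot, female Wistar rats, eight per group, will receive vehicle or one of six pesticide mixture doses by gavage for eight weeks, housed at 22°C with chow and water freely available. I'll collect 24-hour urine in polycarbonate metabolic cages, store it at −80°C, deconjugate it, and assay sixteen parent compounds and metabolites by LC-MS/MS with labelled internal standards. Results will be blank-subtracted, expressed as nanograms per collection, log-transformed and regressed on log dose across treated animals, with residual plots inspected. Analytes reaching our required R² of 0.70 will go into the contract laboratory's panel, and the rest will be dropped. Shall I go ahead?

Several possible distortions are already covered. Deconjugation recovers conjugated metabolites, labelled standards correct for ion suppression, and residual plots should expose curvature. What goes untested is the unit. Will amount excreted track dose better than concentration for all sixteen analytes?

Log amount is log concentration plus log volume, so the scatter in volume is added to every result unless concentration moves the opposite way to cancel it. That cancellation is plausible for polar metabolites, which extra water simply dilutes. It is doubtful for lipophilic parents, which can equilibrate across the renal tubule and reach similar concentrations whatever the flow. Incomplete collection adds further volume error, while full-day samples from identically housed rats probably leave only modest dilution to correct. The conversion could thus lower R², especially for parents, and a hard cutoff would turn that into lost markers.

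Go ahead with the collections, but do not select on amount alone. Compare both fits for each analyte in the same 48 treated rats, and apply the 0.70 requirement to concentration unless amount shows a clear gain.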